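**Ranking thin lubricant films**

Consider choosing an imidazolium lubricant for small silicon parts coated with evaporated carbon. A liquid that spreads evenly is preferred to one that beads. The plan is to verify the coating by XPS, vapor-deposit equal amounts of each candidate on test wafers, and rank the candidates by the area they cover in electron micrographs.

The ranking requires carbon that survives dosing, which prior XPS cannot demonstrate. On indium tin oxide, such liquids can open or detach evaporated carbon, as far as unquantified micrographs show. Survival on silicon has yet to be established.

After dosing, magnify the gaps and edges. Compare them with dosed bare silicon and an identically handled, liquid-free coating, and confirm suspected holes by AFM step height. Holes in both coatings require improved coating or handling. Holes only in the dosed coating require a lower dose and fresh images. Rank the lubricants at a shared dose that leaves the carbon intact, excluding edges and damaged areas.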